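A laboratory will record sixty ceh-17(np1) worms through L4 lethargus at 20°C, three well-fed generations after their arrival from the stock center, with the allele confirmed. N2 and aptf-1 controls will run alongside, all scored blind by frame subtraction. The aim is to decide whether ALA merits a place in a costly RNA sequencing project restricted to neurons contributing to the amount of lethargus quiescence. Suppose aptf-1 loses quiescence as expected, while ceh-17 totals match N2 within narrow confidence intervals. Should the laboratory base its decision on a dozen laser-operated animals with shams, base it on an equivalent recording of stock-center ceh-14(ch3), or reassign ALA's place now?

Frame subtraction registers whether a worm moves. The aptf-1 result shows that the assay can detect lost quiescence, and the narrow intervals show that ceh-17 animals have essentially normal totals. The confirmed allele, three fed generations and blind scoring make a wrong strain, recent starvation and observer bias poor explanations.

But the laboratory wants this to mean that ALA contributes nothing, which requires the mutation to have removed ALA's relevant function. Has it? The gene encodes a transcription factor involved in ALA's axon growth and differentiation. The neuron survives in the mutant, with shortened axons and reduced expression of some of its genes. Its response to EGF is impaired, but that does not establish that every output used during lethargus is gone, particularly as peptide release may not need a full-length axon. Normal totals could reflect either a dispensable neuron or a partly working one, and sixty worms cannot separate those. Reassigning now would rest on that ambiguity.

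Would ceh-14 resolve it? It disrupts ALA differentiation more severely, and another large recording would be easy. Yet it acts in an overlapping transcriptional programme and also leaves the cell in place, so another negative would carry much the same doubt. It functions in other neurons too, so a positive could not be assigned confidently to ALA.

Laser ablation removes the cell, whichever genes its output depends on, and shams account for mounting and anaesthesia. The weakness is that a dozen animals could miss a small effect. Still, they can reveal a substantial one, and their uncertainty will be visible in the confidence interval, whereas residual function in a mutant would remain hidden. The effort is modest beside the sequencing cost.

The laboratory should base its decision on the laser-operated animals and shams, confirming ALA's loss blind to behaviour and excluding failed ablations. If quiescence totals clearly change, ALA keeps its place. If the interval excludes an effect worth sequencing for, reassign it, and if the interval spans both possibilities, add operated animals before committing.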